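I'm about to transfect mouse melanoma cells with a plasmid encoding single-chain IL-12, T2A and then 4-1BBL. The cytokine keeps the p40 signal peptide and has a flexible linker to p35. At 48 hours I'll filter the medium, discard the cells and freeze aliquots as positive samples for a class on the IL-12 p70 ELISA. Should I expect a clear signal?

People often worry about unequal production of the two IL-12 subunits, but your single chain supplies them one to one. More striking is that a type II membrane protein follows a secreted one in the same frame. That order can leave the second product almost absent from the surface, perhaps because the first commits the ribosome to export, although the cause is unsettled. With your pair, expect very little displayed 4-1BBL.

For that loss to mislead you, however, something you measure would have to depend on the ligand. Anyone using these cells to stimulate lymphocytes would need it placed first. You are throwing the cells away and measuring only the cytokine, which is secreted well in this order.

So expect a clear signal after an ordinary transfection, and use the plasmid as it is. Harvest as planned, run a dilution series to find where the medium falls on the standard curve, and freeze single-use aliquots for the class.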